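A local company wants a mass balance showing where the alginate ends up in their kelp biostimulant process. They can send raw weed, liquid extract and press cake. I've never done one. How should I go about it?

Measure the alginate concentration in each stream and multiply by that stream's total mass. Ask for three samples of each from one batch, sent frozen, plus the batch weights, process conditions and details of any additives or discarded washings.

Determine dry matter at 105 °C, and freeze-dry and mill separate portions of weed and cake. Soak 1 g in 50 mL of 0.1 M HCl for an hour, then extract twice with 2% sodium carbonate at 60 °C for two hours. Keep the acid wash for analysis too, especially from the cake.

Assay these extracts and the company's liquid for uronic acids by the sulfamate/m-hydroxydiphenyl method, against sodium alginate standards. Run blanks without colour reagent, because kelp extracts are brown, and spike each sample type to check recovery. Don't rely on precipitating with calcium and weighing. It misses alginate that stays dissolved, and if their process is mild, the precipitate can be mostly other material, such as fucoidan and salts. Fucoidan also contributes some uronic acid, so if they need greater specificity, send samples for mannuronic and guluronic acid analysis by ion chromatography, with a known alginate to correct for hydrolysis losses.

Report kilograms of alginate in each stream and the percentage of input, showing any shortfall separately. Closure within 85 to 115% is respectable. If yours is worse, check the cake's weight and moisture first, then consider degradation if the process uses hot alkali.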